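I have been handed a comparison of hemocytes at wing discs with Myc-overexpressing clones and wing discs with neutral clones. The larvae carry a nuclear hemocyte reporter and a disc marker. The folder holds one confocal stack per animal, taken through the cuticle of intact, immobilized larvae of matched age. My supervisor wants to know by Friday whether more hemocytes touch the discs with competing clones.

What could stand between these counts and the answer? With dissected discs, I would worry about washing. Loosely stuck hemocytes give unwashed discs a large, erratic background, three or four gentle 10-minute washes can reveal the more firmly held recruits, and rough washing strips both. Labs have had mixed results with that approach, so I would check it with my own wash series.

But these stacks came from intact larvae. Nothing was dissected or rinsed, and the question concerns all the cells touching the disc in the animal. A loosely attached cell belongs in that total. There is no wash to calibrate, so ordinary counting will do.

I will code the filenames, define contact before looking at genotypes, and apply the same rule throughout each stack. I will exclude discs that cannot be seen in full and record disc size in case it differs between groups. Then I will plot one count per larva and estimate the group difference with a confidence interval. Friday's figure will be labeled as hemocytes contacting the disc at the time of imaging.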